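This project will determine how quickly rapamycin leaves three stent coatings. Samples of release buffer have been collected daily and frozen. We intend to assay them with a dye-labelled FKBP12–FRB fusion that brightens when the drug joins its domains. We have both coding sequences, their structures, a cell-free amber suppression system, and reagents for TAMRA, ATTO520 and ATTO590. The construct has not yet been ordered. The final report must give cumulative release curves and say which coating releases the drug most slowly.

The release curves depend on resolving small fluorescence changes, so the sensor layout will be settled first.

1. We will count tryptophans and inspect their accessibility. FRB has four and FKBP12 has one, so FRB will directly follow the dye. Tryptophan quenches at close contact, and an arbitrary domain order could waste signal.
2. The chain will comprise a short N-terminal tag with one amber codon, about eight flexible residues, FRB, about fifteen flexible residues, FKBP12, and a C-terminal purification tag to exclude truncated products.
3. We will leave the linker unlabelled. Although double labelling helps some antibody sensors, here it can weaken the response, possibly because the dyes quench each other even after binding. It also lowers full-length yield.
4. We will try ATTO520 first. These preferences have a narrow evidence base, so we will compare the reverse order and other dyes if material allows.
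5. We will read 0.5 nM sensor in PBS with 0.05% Tween 20 and 1% BSA at 25 °C, without drug (F0) and two minutes after adding 1 µM rapamycin (Fsat), alongside a solvent control.
6. We will read the same sensor concentration in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling on brightening, and (Fsat − F0)/(Fden − F0) gives the fraction of quenching released. A ceiling near one will prompt a change of dye or position. A high ceiling with little release will prompt work on release, without adding quenchers.
7. We will titrate rapamycin in matched buffer, confirm saturation, and fit a four-parameter logistic curve. Replication will be planned around the measured Fsat/F0, expected to be roughly 1.5 at best, and never around the ceiling.
8. Samples will be diluted into the curve's steep region, with spiked samples checking recovery. We will convert concentrations to cumulative mass, allowing for dilution and buffer replacement, and compare release rates across replicate stents with confidence intervals.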